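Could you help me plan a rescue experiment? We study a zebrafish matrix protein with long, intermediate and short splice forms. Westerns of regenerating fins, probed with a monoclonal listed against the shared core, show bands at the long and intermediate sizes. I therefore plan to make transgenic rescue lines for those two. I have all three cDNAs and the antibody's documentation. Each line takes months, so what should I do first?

First establish whether your antibody can see the short form, because dropping that line depends on it. Translate the cDNAs and align them with the whole immunogen. A "core" antigen may include a piece of tail that only the two larger proteins share.

If the short form lacks any of it, express each form tagged, alongside empty vector. Blot cells and medium with the monoclonal and another species' anti-tag in separate colors. Should the short form show only the tag, your fin blots say nothing about its presence. Reprobe with an antibody that detects it before choosing lines.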